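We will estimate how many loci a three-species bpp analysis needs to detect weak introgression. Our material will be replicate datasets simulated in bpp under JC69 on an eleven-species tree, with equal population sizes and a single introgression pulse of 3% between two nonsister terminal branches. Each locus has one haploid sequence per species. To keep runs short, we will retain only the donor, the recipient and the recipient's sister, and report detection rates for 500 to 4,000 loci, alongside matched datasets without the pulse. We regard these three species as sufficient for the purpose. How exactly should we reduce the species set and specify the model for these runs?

Does dropping eight species distort the remaining data? Under the coalescent, unsampled lineages do not change the genealogy of sampled ones. The only pulse joins two retained species, so I create no ghost donor. Do the merged branches cause trouble? They would if their population sizes differed, but yours are equal.

Is one sequence per species enough? The donor and recipient are nonsisters, so the pulse produces an excess of loci grouping them, with recent coalescence. That is detectable. Tip population sizes cannot be estimated separately, but sharing one theta matches your simulation. Is the missing outgroup a problem? No, because the clock roots the gene trees, and JC69 matches the generating model.

So how would I reduce the data? I would simulate on all eleven species and delete the other eight sequences from every locus. I would keep every locus and site, including invariant ones. Then I would trim the Imap and species list to donor D, recipient R and sister S. Each gets one sequence, with phasing off.

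What model would I fit? I would fix the tree as ((R,S),D) and run A00 with one pulse from D to R. Its source and target share one time, younger than the split of R and S. I would use JC69, a strict clock, equal locus rates and linked thetas. Theta, the node ages and the introgression probability should be estimated, with priors scaled to the pruned tree. A uniform prior suits the introgression probability.

What counts as detection? An interval excluding zero will not do, since zero is a boundary. I would use a Savage-Dickey Bayes factor with a preset null region and threshold, applied identically to the datasets without the pulse.

I am fairly confident that this simple pruning is valid. Go ahead with the three species.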